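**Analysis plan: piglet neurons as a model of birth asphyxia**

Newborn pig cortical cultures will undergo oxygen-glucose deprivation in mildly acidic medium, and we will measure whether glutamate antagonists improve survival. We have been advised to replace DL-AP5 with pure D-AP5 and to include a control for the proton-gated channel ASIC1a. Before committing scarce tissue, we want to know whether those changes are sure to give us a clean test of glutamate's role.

No. Changing the drug avoids one source of interference, and the control tests ASIC1a's contribution, but neither isolates everything glutamate does.

**Rationale.** In transfected cells at pH 7.0, glutamate and the L-isomer in DL-AP5 directly enlarge ASIC1a currents. D-AP5 does not, but it leaves glutamate's action intact. In mouse cortical cultures deprived at that pH, D-AP5 combined with NBQX and LY341495 raises extracellular glutamate severalfold and worsens ASIC1a-dependent death. Asic1a knockout largely prevents the added harm, and the inhibitor PcTX-1 suppresses injury. Glutamate potentiates both mouse and human channels, so we will plan on the assumption that pig neurons are susceptible too.

**Procedure.**

1. Divide each preparation among eight conditions: pH 7.4 or 7.0, blockers or vehicle, and 100 ng/ml PcTX-1 or none. The PcTX-1 wells are essential, because blockers versus vehicle alone cannot distinguish an absent benefit from one hidden by ASIC1a injury.
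2. Use 50 µM pure D-AP5. Since our question also covers AMPA and metabotropic receptors, add 10 µM NBQX and 10 µM LY341495.
3. With all drugs present, match media to within 0.02 pH units.
4. Start with 1 h of deprivation.
5. Measure live/dead staining, LDH release and medium glutamate on the same schedule in all groups.

**Comparisons.** At each pH, we will subtract the dead fraction with vehicle from that with blockers, then compare this difference with and without PcTX-1. If pig cultures behave like mouse cultures, blockers will add injury at pH 7.0 and PcTX-1 will reduce injury. Medium glutamate will be reported descriptively, since a rise may either drive ASIC1a or reflect leakage from cells dying for another reason.

**Decision.** We will allocate tissue to all eight conditions from the first preparation. Injury that survives the blockers but falls with PcTX-1 will be reported as involving ASIC1a, with glutamate retained as a candidate contributor.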